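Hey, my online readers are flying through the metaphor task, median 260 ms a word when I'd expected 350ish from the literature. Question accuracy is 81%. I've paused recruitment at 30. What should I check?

Check first whether a subset is tapping through. A median of 260 ms is quite plausible for practiced online readers, but 81% accuracy could hide a mix of careful people and guessers. Plot each person's median time against their accuracy. Skimmers tend to sit below about 200 ms and near chance, with flat times, while real readers slow down on long or rare words.

If nearly everyone is around 80%, look at accuracy by question. Questions about metaphors can have debatable answers, so judge attention on literal fillers, where I'd hope for about 90%. If those are poor too, people are probably reading shallowly, and I'd add a question with feedback after every trial.

Then run yourself through it to confirm that holding the spacebar doesn't advance words and that times are logged correctly. Check too whether the published 350 was a mean, since medians run lower. If you use a moving window, compare sentence lengths as well, since longer sentences can be read faster per word.

If most people show normal word length and frequency effects and good filler accuracy, resume unchanged. Set an exclusion rule before looking at the metaphor effect, say under 80% on fillers, and recruit replacements. If you have to change the task, treat these 30 as a pilot. Either way, analyze the two or three words after the metaphor, where fast readers often show their effects.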